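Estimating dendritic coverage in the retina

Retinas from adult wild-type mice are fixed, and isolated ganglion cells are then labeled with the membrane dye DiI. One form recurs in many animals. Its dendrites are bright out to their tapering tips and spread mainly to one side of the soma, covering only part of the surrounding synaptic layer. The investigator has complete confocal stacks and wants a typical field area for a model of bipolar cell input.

Repeated partial arbors can mislead when every cell comes from one genetic driver line, because the driver may have altered their growth. That situation calls for control cell types and confirmation with an independent label. These neurons, however, grew in wild-type animals and received their dye after fixation, so the label cannot have shaped their development.

Proceed with ordinary morphometry. Exclude cut or incompletely labeled cells, draw a convex polygon around each cell's dendritic tips, and measure its area. Summarize by animal and retinal location, and use the observed one-sided fields in the model.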